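A marker earns the word "specific" in a limited survey, and a new species, stage or treatment can bring in things that the survey missed.

Neurofilament-M is a traditional stain for retinal ganglion cells. In the early chick embryo, precursors of the other retinal neurons make it briefly too, so counts run high. A different pair of markers is needed to tell them apart.

Likewise, a pink centre usually shows that a root nodule houses symbiotic bacteria. Chickpeas treated with cytokinin, a plant hormone, can make uninfected imitations that are also pink, and infection has to be judged from the cells in stained sections.

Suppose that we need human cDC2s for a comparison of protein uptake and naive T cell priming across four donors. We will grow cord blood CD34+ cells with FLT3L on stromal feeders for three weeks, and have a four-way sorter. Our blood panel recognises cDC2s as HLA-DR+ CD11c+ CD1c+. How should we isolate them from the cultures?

Borrowing the blood panel would carry a definition into material full of developing cells. It could collect unfinished relatives, as the retinal stain does, and their behaviour would be recorded under the cDC2 name. Functional tests must supply the independent evidence that sections give for nodules.

Mouse FLT3L marrow cultures show the risk. About half their MHCII-high cDC2 gate can be CD115+ CX3CR1+ precursors, whose avid capture and poor priming distort both measurements. Functional mouse cDC2s are sorted as CD115− CX3CR1−, with CD83 marking the mature ones. That exclusion is unproven in human cells, so run a pilot:

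1. Add CD115, CX3CR1 and CD83 to the blood panel, staining cold with fluorescence-minus-one controls.
2. Sort any subsets within the gate, discarding none. If it looks uniform, check by single-cell RNA sequencing.
3. Measure each subset's one-hour uptake at 37°C and 4°C, and titrate it against naive T cells, tracking survival.
4. Adopt the double-negative gate only if it separates strong primers from poor ones.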